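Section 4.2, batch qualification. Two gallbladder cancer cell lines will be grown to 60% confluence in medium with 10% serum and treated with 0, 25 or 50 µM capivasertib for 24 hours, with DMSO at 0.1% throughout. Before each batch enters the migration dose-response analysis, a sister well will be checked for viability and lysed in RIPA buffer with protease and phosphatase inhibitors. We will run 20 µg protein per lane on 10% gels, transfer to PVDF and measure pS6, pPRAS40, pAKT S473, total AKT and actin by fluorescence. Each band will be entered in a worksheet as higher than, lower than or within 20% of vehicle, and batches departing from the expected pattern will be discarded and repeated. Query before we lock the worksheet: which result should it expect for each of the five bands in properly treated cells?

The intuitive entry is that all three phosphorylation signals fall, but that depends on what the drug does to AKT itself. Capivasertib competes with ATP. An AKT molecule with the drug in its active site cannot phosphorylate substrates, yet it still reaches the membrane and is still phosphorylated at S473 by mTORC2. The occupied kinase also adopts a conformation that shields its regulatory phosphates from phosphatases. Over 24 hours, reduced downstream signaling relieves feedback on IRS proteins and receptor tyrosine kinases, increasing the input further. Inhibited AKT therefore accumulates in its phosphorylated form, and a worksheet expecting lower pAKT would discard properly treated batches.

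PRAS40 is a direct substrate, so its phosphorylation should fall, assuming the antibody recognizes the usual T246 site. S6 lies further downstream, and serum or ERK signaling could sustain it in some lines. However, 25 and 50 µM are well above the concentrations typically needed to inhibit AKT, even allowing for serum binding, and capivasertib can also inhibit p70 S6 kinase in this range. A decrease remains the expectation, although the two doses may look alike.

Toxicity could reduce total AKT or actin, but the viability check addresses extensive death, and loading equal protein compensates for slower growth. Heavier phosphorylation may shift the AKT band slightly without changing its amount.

Would healthy cells still contain the same amount of a kinase after 24 hours of inhibiting it? Equal loading and good viability give grounds for expecting steady actin, but they place no constraint on one regulated protein. Argument alone leaves that entry open.

Limited experimental evidence indicates what could not be predicted, which is that sustained ATP-competitive inhibition can deplete total AKT. This includes viable gallbladder cancer cells given 25 or 50 µM capivasertib for a day, though the loss is not universal across cell types. A weaker AKT band beside intact actin and reduced downstream phosphorylation is thus compatible with correct treatment, whereas fading of every band suggests a loading or sample problem.

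At both doses, the worksheet should expect pS6 lower, pPRAS40 lower, pAKT S473 usually higher, total AKT lower or within 20% of vehicle, and actin within 20% of vehicle. Passing should rest on the two downstream decreases with even actin, and reduced total AKT should not cause a discard. Before the rule takes effect, a pilot of about three treatments in each line, with every band expressed relative to actin, should set the range for total AKT and the expected direction for pAKT.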